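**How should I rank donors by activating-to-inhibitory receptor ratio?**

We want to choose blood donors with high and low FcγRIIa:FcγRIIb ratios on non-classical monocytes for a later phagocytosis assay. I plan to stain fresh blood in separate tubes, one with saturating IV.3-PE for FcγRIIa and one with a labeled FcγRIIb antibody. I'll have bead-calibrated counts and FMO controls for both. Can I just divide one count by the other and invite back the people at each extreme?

Protect the numerator before you divide. On B cells, saturating IV.3 picks up FcγRIIb too. Some donors have considerable FcγRIIb on non-classical monocytes, so part of your denominator could leak into your numerator, making low ratios look higher and possibly reshuffling donors. How large that error is on these cells remains open. FMO subtraction can't fix it, and diluting IV.3 undercounts FcγRIIa.

In the FcγRIIa tube, follow Fc block on ice with unlabeled 2B6 N297Q (anti-FcγRIIb) at 10 µg/mL. Try 15 minutes, then add saturating IV.3 for 20 minutes without washing. Keep unlabeled 2B6 out of the FcγRIIb tube, where it would mask your target.

Other labs' results are mixed, so first run IV.3 with and without 2B6, plus FMO, all in duplicate. If blocked B cells are still above FMO, titrate the blocker and consider other background. If classical monocytes drop sharply, check its dose and specificity. Then rank your donors on blocked FcγRIIa divided by separately measured FcγRIIb.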